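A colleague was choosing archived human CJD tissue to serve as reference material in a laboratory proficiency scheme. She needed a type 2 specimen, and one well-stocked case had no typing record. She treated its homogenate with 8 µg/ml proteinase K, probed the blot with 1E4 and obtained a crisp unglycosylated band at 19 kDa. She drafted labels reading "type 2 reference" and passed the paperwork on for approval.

The labels should wait, because this specimen could be type 1. After such gentle digestion, 1E4 can show a 19 kDa band in type 1 tissue, and also in tissue whose abnormal PrP is mostly protease-sensitive. Too little enzyme can thus make the fragment look about 2 kDa smaller. Participants who correctly answered "type 1" would then be marked wrong. The effect is known from only a few brains, so she needs to test it with her own reagents.

She should digest equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C, alongside established type 1, type 2 and non-CJD tissue, and probe duplicate blots with 1E4 and 3F4. Only doses at which those controls read 21 kDa, 19 kDa and blank count, normally 50 µg/ml upward.

The specimen qualifies if its 19 kDa band survives there with both antibodies. Replacement by 21 kDa supports type 1, while loss of signal calls for investigating protease-sensitive PrP^Sc. Meanwhile, its record should say "type undetermined."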